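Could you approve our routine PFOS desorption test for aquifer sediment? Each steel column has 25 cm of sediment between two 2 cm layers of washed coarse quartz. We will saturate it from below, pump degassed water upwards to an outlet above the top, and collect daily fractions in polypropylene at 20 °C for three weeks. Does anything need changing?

I paused over the quartz, because packing materials can hold on to dissolved compounds. Even the agarose used to secure microbes for microscopy raises the background if added before labelling, possibly by retaining dye. In a drained lysimeter, sand delays PFOS by something like 65 mm of drainage per centimetre, so the outflow understates what the soil releases.

That storage depends on air in the pores, since PFOS collects at air-water interfaces and sorbs little to the grains. Your columns are filled from below with degassed water, and the raised outlet keeps them full. The sand therefore has essentially no such interfaces, and PFOS should pass through it promptly. Saturation also suits the aquifer you want to represent. Run the test as written, with both quartz layers in place.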